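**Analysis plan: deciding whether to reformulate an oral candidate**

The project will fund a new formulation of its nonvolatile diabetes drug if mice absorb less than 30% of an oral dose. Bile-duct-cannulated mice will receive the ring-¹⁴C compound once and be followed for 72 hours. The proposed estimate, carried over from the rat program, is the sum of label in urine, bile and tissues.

**Calculation.** The estimate will also include expired air:

Percent absorbed = 100 × (urine with cage rinses + bile + tissues + trapped CO₂ + trapped volatiles) / dose.

Feces and gut contents will contribute to total recovery only.

**Reason.** Mice exhale a few percent of the dose as CO₂ from at least one nonvolatile, ring-labelled compound that yields almost none in rats. Exhalation of this candidate will be treated as unknown until measured. Uncollected breath biases absorption downward, and near the cutoff a loss of that size could trigger needless reformulation.

**Required data.** Each mouse will occupy a glass metabolism chamber vented through two isopropanol traps and then two 1 N NaOH traps, all on wet ice. Traps will be changed at 4, 8, 12, 24, 48 and 72 hours. Triplicate scintillation counts will be corrected for background, scaled to trap volume and summed for each animal.

**Decision.** Total recovery will be reported alongside absorption. Reformulation will be recommended if mean absorption, with expired label included, falls below 30%.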